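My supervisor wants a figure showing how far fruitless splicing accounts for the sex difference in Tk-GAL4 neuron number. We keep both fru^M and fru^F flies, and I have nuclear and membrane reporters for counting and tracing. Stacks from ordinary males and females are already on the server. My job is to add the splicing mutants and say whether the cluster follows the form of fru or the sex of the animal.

The natural first move is to cross fru^M straight to a reporter and call the daughters transformed. But those fru^M/+ females specify only part of the cluster, and my figure would understate the role of fru. Full specification appears when fru^M sits over the fru^4-40 deficiency. I cannot reason from dosage here, because both kinds of female have one FruM-producing copy, as do +/fru^4-40 males with normal neurons. The mechanism remains open.

I will therefore begin by introducing fru^4-40 into both reporters. Then fru^M/fru^4-40 females will test sufficiency, and fru^F/fru^4-40 males will test necessity. I will raise +/+, +/fru^4-40 and fru^M/fru^4-40 males and ordinary females in parallel, giving fru^M/+ females their own bar. Although fru^FLP would tidy the labeling, it is hypomorphic, so Otd-nls:FLPo is the safer recombinase.

After identifying cells by projections and FruM staining, I will log counts per hemibrain, flag weakly labeled cells, and run ANOVA with Tukey's test. Projection volumes from registered tracings will provide a second check. Every axis label will state both alleles.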